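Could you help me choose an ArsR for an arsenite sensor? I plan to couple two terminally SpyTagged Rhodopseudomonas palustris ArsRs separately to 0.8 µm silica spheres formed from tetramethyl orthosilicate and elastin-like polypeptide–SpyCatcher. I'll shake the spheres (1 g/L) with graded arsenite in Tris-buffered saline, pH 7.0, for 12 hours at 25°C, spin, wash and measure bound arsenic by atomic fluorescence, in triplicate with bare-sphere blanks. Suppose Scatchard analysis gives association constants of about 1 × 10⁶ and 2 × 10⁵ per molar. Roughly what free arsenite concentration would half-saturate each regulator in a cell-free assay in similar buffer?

Atomic fluorescence reports all arsenic remaining with the washed spheres, whatever holds it. Without functional ArsR, the signal should resemble the bare-sphere blank. At pH 7.0, arsenite is mostly neutral As(OH)₃ and binds silica weakly, so a saturable, micromolar-affinity signal above that blank is reasonably assigned to the regulator's cysteine site.

Tethering could distort or obstruct that site. To reverse the ranking, however, it would need to shift one protein's affinity about fivefold relative to the other's. A terminal tag attached through SpyCatcher to a flexible polypeptide makes that unlikely, and arsenite is small enough to reach the sites readily over 12 hours. Completely blocked or oxidized copies would mainly lower capacity, changing the Scatchard intercept rather than its slope.

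Washing could also release some bound arsenite. Coordination by several thiolates should limit losses during a brief wash, and a constant fractional loss would again leave the slope unchanged, provided the analysis uses the true free concentration.

For independent sites, half-saturation occurs at the reciprocal of the association constant. The estimates are therefore about 1 µM free arsenite (75 µg/L arsenic) for the 1 × 10⁶ per molar regulator and about 5 µM (375 µg/L) for the 2 × 10⁵ per molar regulator. These are reasonable working values in similar buffer, and the first protein is the better starting choice for sensitivity. They describe binding occupancy, while the finished sensor's response midpoint will also depend on regulator and operator DNA concentrations.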